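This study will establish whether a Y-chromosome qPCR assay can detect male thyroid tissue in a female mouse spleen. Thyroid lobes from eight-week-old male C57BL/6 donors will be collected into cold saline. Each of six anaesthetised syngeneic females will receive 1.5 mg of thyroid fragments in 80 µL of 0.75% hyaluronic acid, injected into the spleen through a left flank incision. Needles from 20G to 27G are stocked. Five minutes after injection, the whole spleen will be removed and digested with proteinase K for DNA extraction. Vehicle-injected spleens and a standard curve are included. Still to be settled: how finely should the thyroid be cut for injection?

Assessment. Fragment size matters here only through its effect on how much male DNA reaches the digestion tube. Follicle survival and oxygen diffusion would favour particular dimensions in a graft, but neither affects a spleen removed after five minutes. Cells crushed during cutting still contribute DNA if they are injected, and complete proteinase K digestion of the whole organ removes any dependence on where the pieces lodge.

The first possible loss is in the syringe. Pieces approaching the needle bore can jam at the hub while the vehicle passes, leaving most of the dose behind. A 21G needle has a bore of about 0.5 mm, which should pass soft fragments half that width, and the hyaluronic acid will slow their settling. A 27G needle, at about 0.2 mm, would demand much finer mincing, with more of the tiny sample left on the blade and dish.

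Tissue can also leave the spleen, since 80 µL approaches the volume of the organ itself. Single cells and small debris can drain through the splenic vein to the liver within minutes, whereas pieces a few hundred micrometres across should mostly remain trapped in the pulp. This also argues against mincing to a slurry. Reflux along the needle track is the more plausible escape for such pieces, and a wider puncture increases that risk.

These losses must be set against the detection margin. The dose should contain a few hundred thousand male cells among roughly a hundred million splenic cells. A reaction containing 100 ng of DNA would therefore receive some tens of copies of a single-copy Y target. Losing half the tissue would cost about one cycle and should still leave a detectable signal, so a preliminary size comparison is unwarranted.

The thyroid will be cut to approximately 0.2 to 0.3 mm and injected slowly through a 21G needle, with brief pressure over the puncture on withdrawal. This is very likely to be adequate for establishing detection.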